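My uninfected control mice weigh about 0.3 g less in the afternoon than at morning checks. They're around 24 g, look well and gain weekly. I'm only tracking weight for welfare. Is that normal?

Yes, that's normal. A 0.3 g dip is just over 1% of a 24 g mouse's weight, well within ordinary daily variation. Mice do most of their eating and drinking in the dark, so on a standard light cycle they are heaviest around lights-on and get lighter through the day as they rest and pass urine and faeces. Looking well and gaining weekly is just what you want from controls.

For welfare tracking, weigh at roughly the same time of day and compare against a baseline taken at that time. Unless your protocol requires two weighings, you can drop the second and spare them the handling. Keep the controls on the same schedule as any infected groups, so the daily dip doesn't get mistaken for an effect of infection.

I'd only look more closely if a mouse lost weight across several successive morning checks, dropped around 5% (about 1.2 g), or became hunched, ruffled or quiet, with your protocol's limits deciding any action. If a whole cage drops together, check the water supply first. With what you're seeing, carry on as you are.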